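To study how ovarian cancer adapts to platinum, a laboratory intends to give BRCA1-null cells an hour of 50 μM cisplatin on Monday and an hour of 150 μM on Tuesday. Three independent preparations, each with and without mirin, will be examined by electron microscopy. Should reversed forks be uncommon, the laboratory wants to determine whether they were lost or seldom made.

A micrograph captures the reversed forks present at harvest, so their frequency reflects both formation and survival. A drug can raise it by increasing either. Equating mirin rescue with degradation assumes that only survival changes.

On this schedule, however, mirin restores reversed forks although fiber tracts are intact without it, and the proportion of visibly gapped forks falls by more than half. The likelier account is that few forks reverse, with mirin perhaps turning them away from repriming. Its rival is that mirin blocks resection below the resolution of fibers and independently holds gaps beneath visible size.

It follows that loss and gaps need their own measurements. Compare fiber tracts with and without mirin on the Monday–Tuesday schedule, and score daughter-arm gaps outside the junction.

If tracts are intact, try taking degradation out of the comparison by using identically treated BRCA-proficient cells, including some spared Monday's dose. Low reversal raised by mirin there supports redirection. High, unmoved reversal cannot discriminate, since pre-dosing induces little or no PRIMPOL, the repriming enzyme, in those cells.

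Conclude degradation when mirin prevents tract shortening, and otherwise report mirin-sensitive reversal.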